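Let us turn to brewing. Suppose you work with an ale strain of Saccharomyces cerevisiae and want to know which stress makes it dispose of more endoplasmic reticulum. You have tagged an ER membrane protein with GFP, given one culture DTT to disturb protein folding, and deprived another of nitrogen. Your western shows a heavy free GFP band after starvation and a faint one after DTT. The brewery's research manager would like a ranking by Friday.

Ask yourselves what must happen before that band can appear. The reporter has to reach the vacuole, and then proteases have to cut it. DTT can inhibit the second event, and 8 mM is enough to block vacuolar protease activity in budding yeast. Reporter that has arrived intact runs alongside reporter that never left. The stronger inducer can therefore look like the weaker one, and a second cleavage reporter would share the error.

So we look at where the GFP is, since it glows whether cut or uncut.

First, give the strain a red marker for the vacuole lumen. Split one culture into untreated, 10 mM DTT and nitrogen-free portions, and sample them at matched times, beginning with 12 hours.

Second, image both channels, outline each cell and its vacuole, and subtract background. Divide the green fluorescence in the vacuole by that of the whole cell. Subtract the untreated ratio, and you have your estimate of delivery.

Third, blot those same samples, with an autophagy mutant alongside. Starvation-induced turnover should need Atg7, but don't demand that of DTT. In this species, DTT produces ER whorls that enter the vacuole directly, even without Atg1, Atg7, Atg8 or Atg16. That is also why counting cargo-filled autophagosomes in a fusion mutant, a good choice in fission yeast, would shortchange DTT here.

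Finally, rank the stresses by delivery and report cleavage separately. If DTT delivers more but yields less free GFP, suspect impaired degradation.

Bear in mind that the fluorescence ratio is unvalidated and shifts with vacuolar pH. You can check it by looking for ER inside vacuoles by electron microscopy. There is no established factor for correcting the blot, and DTT need not win at every dose or time. If Friday comes and you have only the western, tell the manager that the ranking is unresolved.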